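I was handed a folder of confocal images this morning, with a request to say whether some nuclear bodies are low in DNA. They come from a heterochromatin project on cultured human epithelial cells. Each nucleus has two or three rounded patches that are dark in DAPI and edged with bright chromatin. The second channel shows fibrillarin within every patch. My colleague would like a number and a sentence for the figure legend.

Do I have any reason to distrust the darkness? I would if these were Pdd1p heterochromatin bodies in developing Tetrahymena macronuclei. Those look depleted by DAPI but react strongly with an anti-DNA antibody, and they probably concentrate DNA. For them I would use the antibody plus in situ hybridization, since an unexplained staining failure might carry over to a second dye. An unidentified dark compartment would also deserve an independent DNA label.

But these patches contain fibrillarin, so they are nucleoli. Human nucleoli consist mostly of RNA and protein, and their low DNA concentration is well established. The heterochromatin is the bright border, which is staining just as I would expect. I can take the existing images at face value.

I'll fill the holes in the nuclear masks, outline the nucleoli in single sections, and leave the bright borders out of both measurement regions. After subtracting background, I'll divide mean nucleolar DAPI by mean nucleoplasmic DAPI. The legend will give that ratio as relative staining and describe the nucleoli as DNA-poor, though they still contain ribosomal genes.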